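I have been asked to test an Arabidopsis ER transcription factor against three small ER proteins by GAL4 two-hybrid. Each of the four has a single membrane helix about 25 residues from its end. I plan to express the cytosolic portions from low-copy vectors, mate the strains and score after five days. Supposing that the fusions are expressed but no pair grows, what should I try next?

Those blanks would describe proteins with something taken away. A part that seems dispensable can add contacts or keep binding surfaces aligned, so its loss makes true partners look indifferent. I remember that even an apparently floppy protein fragment can lose much of the grip of one binding motif after being unfolded during purification, possibly because some local structure never recovers.

What I would have sacrificed is the tail anchor, which may form the interface or position the partners. Longer incubation would not replace it, and I might discard three real interactions.

Tail-anchored ER proteins can give selective signals in ordinary GAL4 two-hybrid while intact, and cutting off the anchor can abolish them. So my primary constructs should run through the native stop codon, with GAL4 domains at the N-terminus, in both orientations. I will test the deletions beside them on histidine and adenine selection, with empty vectors and an unrelated tail-anchored ER protein as controls. If even the intact pairs stay blank, I will try split-ubiquitin.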